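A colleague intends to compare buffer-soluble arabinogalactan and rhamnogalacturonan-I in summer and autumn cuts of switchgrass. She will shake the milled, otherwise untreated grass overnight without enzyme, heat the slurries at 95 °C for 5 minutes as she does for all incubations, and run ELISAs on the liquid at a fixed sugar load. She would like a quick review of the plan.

A result obtained this way would understate both sets of epitopes, and a weak reading could be blamed on the harvest when the handling was responsible. Heating raw switchgrass in buffer for that long substantially depresses these two signals in the liquid. Treating both cuts identically only conceals the drop, since no tube would retain the original profile. Her incubations contain no added enzyme, so there is none to inactivate. She should delete the heating step, spin both cuts in a refrigerated centrifuge, and freeze the supernatants until the assay.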